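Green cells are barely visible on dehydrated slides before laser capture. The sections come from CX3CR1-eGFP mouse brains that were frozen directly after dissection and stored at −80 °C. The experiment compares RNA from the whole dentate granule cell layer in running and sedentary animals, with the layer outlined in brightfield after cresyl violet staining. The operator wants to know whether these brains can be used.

Use the brains and continue with the ordinary fresh-frozen workflow.

Soluble eGFP usually looks weak in tissue frozen this way. That becomes a problem when individual cells must be selected by their native fluorescence, in which case unfixed brains should receive sucrose perfusion and an overnight sucrose soak before freezing. Here the target is an anatomical layer located with cresyl violet. The reporter plays no part in selection, so its brightness has no bearing on the sample.

1. Keep slides frozen until they enter 70% ethanol.
2. Stain briefly with RNase-free cresyl violet in ethanol, minimizing contact with water.
3. Dehydrate through 95% and 100% ethanol, clear in xylene, and dry completely.
4. Outline the densely packed granule layer at matched levels in every animal, then capture and lyse it promptly.
5. Measure RNA integrity in the remaining tissue before making libraries.

If the layer itself is hard to see, adjust the staining time on a spare section. There is no reason to collect new animals or to add an aldehyde fixative, which would cost RNA.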